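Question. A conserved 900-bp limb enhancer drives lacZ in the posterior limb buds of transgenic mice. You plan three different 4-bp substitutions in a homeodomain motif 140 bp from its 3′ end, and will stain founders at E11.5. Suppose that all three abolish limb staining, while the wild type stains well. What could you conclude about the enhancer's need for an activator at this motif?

Model answer. All three mutants damage one part of an assembly and leave the damaged part in place. Where parts work together, a faulty one may disable neighbours that could have managed without it. Different substitutions make an accidentally created binding site unlikely, but they can all share this fault.

Here the assembly is the set of proteins on the enhancer, so silence could exaggerate the need for the motif. A limb enhancer can be silenced by several substitutions and yet tolerate removal of the same site. A disrupted local complex is the proposed explanation, and how often this happens is unknown.

I could therefore conclude only that these changes inactivate the reporter. Before claiming a required activator, I would truncate past the motif, removing about 180 and 260 bp, and compare both constructs with the wild type. Reduced expression would support activating input, although neighbouring sites are lost too.

If expression survived, I would invert 50–80 bp around the motif, with and without a substitution. Activity in both would support local disruption. However, truncation might also have removed a real activator together with its repressor. Before dismissing activation, especially if inversion failed to rescue, I would mutate neighbouring sites alone and with the original substitution, looking for increased or restored staining.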